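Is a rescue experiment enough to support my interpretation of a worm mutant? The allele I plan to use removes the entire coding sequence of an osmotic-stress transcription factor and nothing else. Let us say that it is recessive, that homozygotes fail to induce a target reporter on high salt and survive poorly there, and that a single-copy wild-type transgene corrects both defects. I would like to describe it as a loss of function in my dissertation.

Yes, that description is right. Extra caution is needed when an allele still makes an altered protein. A missense transcription factor can keep its targets switched off while appearing recessive and responding to a wild-type transgene, as ATF-7 P58S does in worms. In that situation, you would knock the gene down in the mutant to see whether expression returns, and compare the allele with a null.

Your allele removes the whole coding sequence, so it already is the null. It makes no protein that could repress the reporter, and RNAi against the deleted sequence would have nothing to act on. Because nothing else is removed, and one added copy corrects both defects, the results you describe would tie the phenotype to the absence of this gene.

Present wild type, the heterozygote, the homozygote and the rescued line together, with the usual normal-salt and high-salt conditions. Keep the claim to the stress you assay, since a factor can matter for one challenge and not another. Go ahead and report a loss-of-function allele of a gene required for reporter induction and normal survival on high salt.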